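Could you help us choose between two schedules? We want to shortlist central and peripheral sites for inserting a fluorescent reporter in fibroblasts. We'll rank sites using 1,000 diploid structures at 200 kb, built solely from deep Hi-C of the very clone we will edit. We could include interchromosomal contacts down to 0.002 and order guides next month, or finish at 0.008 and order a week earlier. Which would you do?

The familiar objection is that a map from one cell line may not describe another, but you are mapping your own clone. Your schedules really differ in how strong an observation must be to get a hearing. When that bar is set by what convincing positives usually look like, modest but real ones are all recorded as nothing. Immunologists see this when an antibody levels off at, say, 35% inhibition of a virus. A rule requiring 50% calls the virus resistant, and the antibody's breadth is understated.

The quicker schedule similarly ignores contacts that occur in only a handful of structures. No single one matters much, but between chromosomes they are so plentiful that they govern what sits where. Without them your radial ranking will be distorted, and you could spend months making a supposedly peripheral reporter line whose insertion lies elsewhere.

Take the longer schedule. At your population size and resolution, 0.008 still throws away contacts needed for correct radial positions, so continue to about 0.002, even though that means only two structures per contact. Work downward in stages, alternating contact assignment with optimization until each converges. The recommendation hasn't been tested against ligation noise, and Hi-C alone can predict lamina association poorly in flat fibroblast nuclei, so confirm your shortlisted sites by FISH or lamin DamID before editing.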